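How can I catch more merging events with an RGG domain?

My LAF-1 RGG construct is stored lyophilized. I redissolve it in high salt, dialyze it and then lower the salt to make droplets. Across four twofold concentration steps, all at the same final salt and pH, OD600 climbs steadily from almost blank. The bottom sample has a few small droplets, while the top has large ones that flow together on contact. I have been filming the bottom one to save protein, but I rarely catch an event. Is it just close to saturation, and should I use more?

Yes, it is probably close to saturation, and you should use more.

That reading can fail when a sticky, aggregation-prone domain is dissolved directly into low-salt buffer. Concentrated samples may then get stuck as tiny droplets and look deceptively clear. But your most concentrated sample makes large droplets that flow together, so there is no such arrest in your range. Your steadily rising turbidity agrees.

You can therefore use the lever rule. The fraction of the volume occupied by droplets is (C − Csat)/(Cdense − Csat), where C is total protein, Csat is the saturation concentration and Cdense is the dense-phase concentration. Just above Csat there is hardly any dense phase, so encounters are rare. As a matter of arithmetic, moving from 1.2 to 4.8 times Csat gives nineteen times the droplet volume for four times the protein.

Here is what I would do.

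1. If you want a number for Csat, let a cloudy sample equilibrate, spin down its droplets at your imaging temperature and measure the protein in the supernatant.
2. Film at your top concentration, since you know it works. Keep the final salt, pH and temperature unchanged, and remember to count the salt that comes in with the stock.
3. Save protein by shrinking the sample. A few microliters in a sealed spacer chamber is enough.
4. Passivate the coverslip so that droplets stay round and mobile when they land.
5. Start recording at a consistent time soon after lowering the salt. Focus near the bottom, and use a frame rate that gives several frames per merger.
6. Keep events involving isolated pairs. If the field is too crowded to find them, drop one concentration step.

You will probably spend less protein overall, because each chamber will give you many more usable events.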